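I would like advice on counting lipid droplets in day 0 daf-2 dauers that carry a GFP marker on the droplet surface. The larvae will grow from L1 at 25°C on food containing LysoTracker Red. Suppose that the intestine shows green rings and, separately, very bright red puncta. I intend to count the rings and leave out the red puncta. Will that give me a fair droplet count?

Yes, it will. Excluding bright puncta goes wrong when new daf-2 dauers have been fed C1-BODIPY-C12 from L1 at 25°C, because that dye mainly shows lipid droplets there, in a pattern that persists in granule-free glo-4 mutants. Your red probe is LysoTracker, which accumulates in acidic compartments, and lipid droplets have no acidic lumen. The shared strain and age therefore give you no reason to treat these puncta as fat. Count the GFP rings in the same intestinal region of each animal, and leave the red puncta out as planned.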